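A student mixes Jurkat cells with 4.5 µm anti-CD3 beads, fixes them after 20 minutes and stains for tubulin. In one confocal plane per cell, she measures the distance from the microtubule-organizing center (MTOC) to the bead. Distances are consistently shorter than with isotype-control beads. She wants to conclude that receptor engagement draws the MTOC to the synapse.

**1. Does her conclusion follow?**

It does not yet follow. Jurkat cells can efficiently engulf these beads, and an internal bead may lie beside the MTOC without any surface synapse. Replicates repeat this bias, and control beads may be engulfed less.

**2. Which experiment should she run?**

She should stimulate on a flat surface. She binds mouse anti-CD3 to cells on ice, settles them on anti-mouse IgG-coated glass for 15 minutes at 37°C, fixes them, and stains with phalloidin and rabbit anti-tubulin. In z-stacks of at least 70 unselected cells per condition, she counts MTOCs that are both centered and at the glass, comparing against a non-activating adhesive surface.

**3. What can her existing slides show?**

Single planes can miss uptake, so she can report only proximity, naming engulfment as a possible cause. The size of the bias is unmeasured, but z-stacks with a cortical actin stain would reveal how many of her beads are inside. If few are, she can score the surface contacts. If many are, excluding them may leave unrepresentative cells.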